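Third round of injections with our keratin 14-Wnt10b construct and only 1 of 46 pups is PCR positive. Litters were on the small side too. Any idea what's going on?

My best bet is that expressing embryos die before or around birth. You'd expect 10 to 20% positives, and K14 drives Wnt10b during development. In order, I'd consider:

1. Transgene lethality. Collect the next round at E16.5 to E18.5, count resorptions and genotype yolk sacs. Abnormal positives support this, and already give you a phenotype.
2. Toxic DNA, which also shrinks litters. If the core saw poor two-cell survival, repurify the backbone-free fragment and inject at 1 to 2 ng/µl.
3. Insensitive genotyping. Check this first by spiking tail DNA with construct at 0.1 and 1 copy per genome.

Breed your positive and check its skin for expression, since survivors are often silent or mosaic. If lethality holds up and you need a line, use K14-rtTA with tetO-Wnt10b.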